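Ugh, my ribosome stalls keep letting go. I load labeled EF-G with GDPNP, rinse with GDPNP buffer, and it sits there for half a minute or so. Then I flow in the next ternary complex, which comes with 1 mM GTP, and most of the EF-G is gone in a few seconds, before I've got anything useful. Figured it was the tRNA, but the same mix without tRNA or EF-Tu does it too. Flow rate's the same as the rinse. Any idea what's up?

My bet is the free GTP. GDPNP can probably exchange out of EF-G while it sits on the ribosome. During your rinse, another GDPNP replaces it and the stall holds. Once GTP arrives, it takes that place, gets hydrolyzed, and EF-G leaves. That fits your control without tRNA or EF-Tu.

The next possibility is that simply losing free GDPNP is enough, if your delivery mix has none. Less likely is a buffer difference, such as lower free magnesium or missing oxygen scavenger making the label bleach.

To separate them, flow four versions of your rinse buffer over fresh stalls: unchanged, without nucleotide, with 1 mM GTP instead of GDPNP, and with both. Fast loss only when GTP is present points to exchange, while fast loss without nucleotide means the stall needs continuous GDPNP. If all four hold, look at the rest of the mix, including any GTP regeneration system. Add equimolar magnesium with the nucleotides to keep free magnesium constant.

For the next attempt, form the ternary complex with GTP as usual, remove free nucleotide on a cold desalting spin column, and dilute into imaging buffer with about 1 mM GDPNP. Keep it on ice and use it promptly. Leave out EF-Ts and the regeneration system at delivery if you can, since they encourage exchange on EF-Tu and replenish GTP. Alternatively, form concentrated complex with 50 to 100 µM GTP and dilute it a hundredfold into the same buffer. If you need free GTP for further rounds, try a few GDPNP:GTP ratios at constant total nucleotide. The two compete at each exchange, so a higher ratio should lengthen the stall. If it still doesn't hold, fusidic acid with GTP, at around 100 µM drug throughout, stalls bacterial EF-G, though in a post-hydrolysis state.

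Bear in mind that EF-G and EF-Tu use overlapping sites, so ternary complex can't bind productively until EF-G leaves. If you want to watch the next decoding event, the quick release may help you: start recording before injection and time tRNA arrival from EF-G departure.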